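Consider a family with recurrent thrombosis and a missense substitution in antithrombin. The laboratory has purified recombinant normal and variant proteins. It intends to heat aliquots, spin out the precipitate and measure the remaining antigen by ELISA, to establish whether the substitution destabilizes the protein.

The comparison requires two media. Antithrombin is made in cells packed with macromolecules, which promote association and alter folding pathways. A variant can behave normally in dilute buffer yet prove fragile when crowded.

Prepare each protein at 1 mg/ml in PBS, pH 7.4, containing 0.1% polyethylene glycol. Dilute fourfold into this buffer alone or buffer containing 40% (w/v) Ficoll 70, for a final 30%. Heat triplicates together for two hours, surveying 37–70°C before narrowing to 2°C intervals. Chill, centrifuge at 10,000 × g for 20 minutes, and assay supernatants by polyclonal ELISA with medium-matched standards.

Normalize each series to its own 4°C control and fit the midpoint, T50. Report ΔT50 = T50(variant) − T50(normal) for both media, together with ΔT50(Ficoll) − ΔT50(buffer), giving confidence intervals. A negative final value indicates that Ficoll selectively weakens the variant.

How often buffer conceals defects is unknown, as the evidence is sparse. A Ficoll titration, with dextran and sucrose for comparison, helps establish whether crowding is responsible.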